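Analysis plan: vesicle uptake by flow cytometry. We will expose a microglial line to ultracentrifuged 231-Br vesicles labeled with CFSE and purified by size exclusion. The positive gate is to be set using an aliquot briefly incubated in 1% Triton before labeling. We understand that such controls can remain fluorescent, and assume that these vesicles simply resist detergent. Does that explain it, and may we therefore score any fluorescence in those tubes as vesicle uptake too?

In imaging, this control retains puncta without clear signal loss, and cytometry could be similarly affected. Detergent resistance is plausible, but so are dye-labeled protein aggregates, so persistence cannot identify vesicles.

Before gating, we will compare mock and treated eluates by particle counting, fluorescence and electron microscopy, then test equal volumes on replicate cultures beside dye alone. Residual signal will prompt a trial of longer lysis with more detergent, followed by the same checks. Unless the treated sample reaches dye-only levels, we will gate on dye alone and report "cell-associated CFSE-labeled material."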